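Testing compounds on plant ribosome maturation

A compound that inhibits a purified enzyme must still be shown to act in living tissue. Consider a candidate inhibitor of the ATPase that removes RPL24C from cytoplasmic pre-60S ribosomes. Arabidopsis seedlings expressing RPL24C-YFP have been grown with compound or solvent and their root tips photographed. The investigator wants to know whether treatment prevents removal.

A reporter reveals retention best when it is normally almost absent from the cytosol. RPL24C-YFP fails this requirement, being about as bright there as in the nucleolus. Genetic disruption of release even lowers its cytosolic signal, the reverse of the yeast and human response. Because the microscope sums free and bound molecules, the total can shrink while particles retain more. An effective compound could therefore be discarded.

Use YFP-NOG1-1, a nucleolar protein whose release is thought to require prior removal of RPL24C. Verify that untreated roots have a dim cytosol, then image treated and solvent-only meristems at the same settings. Subtract background from mean cytosolic intensity and look for an increase exceeding the variation among control roots. Sample several times, since the three-day interval suited to induced knockouts may not suit a drug.

The imaging evidence for this reporter is limited, and other maturation defects could also displace it. Confirm promising compounds by mass spectrometry of cytosolic 60S fractions from sucrose gradients. After normalization to total signal, RPL24C, NOG1-1 and BUD20 should all be enriched.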